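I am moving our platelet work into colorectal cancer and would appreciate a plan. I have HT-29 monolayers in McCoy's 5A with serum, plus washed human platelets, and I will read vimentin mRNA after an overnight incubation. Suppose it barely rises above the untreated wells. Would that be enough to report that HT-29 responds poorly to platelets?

Try EGTA before reporting that. In TE11A cells in serum-containing DMEM, 2 mM, roughly matching the calcium, enhances platelet induction of vimentin mRNA, but exceeding 3 mM almost erases it. The benefit isn't established for HT-29 in McCoy's, so start with a dose equimolar to your own medium's calcium, added immediately before the platelets. Compare the same platelets with and without it in replicate wells on one plate, each with a no-platelet control, harvesting at 18–20 hours. Retain EGTA if the extra induction exceeds replicate scatter and baseline expression holds steady.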